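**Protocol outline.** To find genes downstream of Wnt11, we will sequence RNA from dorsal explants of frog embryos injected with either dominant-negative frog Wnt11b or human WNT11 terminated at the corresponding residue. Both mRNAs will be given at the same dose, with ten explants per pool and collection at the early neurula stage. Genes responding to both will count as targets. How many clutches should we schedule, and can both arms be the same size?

**Comments.** Replication depends on effect size, and one arm's effect is being presumed from its resemblance to the other. Homologous proteins clipped at equivalent places aren't necessarily equivalent reagents, because each fragment's own sequence influences how much of it is present to act.

Here the human version, 283 residues long, builds up poorly, probably through instability. Expect it to be the weaker arm. Requiring a response to both reagents would then discard real targets, and there is no reliable potency ratio with which to correct the numbers.

Settle the construct before the calendar. An endpoint that serves one ortholog may serve another badly, although the terminal sequence is native and the conserved cysteine remains. Indeed, a further 12-residue deletion raises the human protein's inhibitory activity while lowering the frog's.

1. Prepare human truncations at 271, 283 and any affordable neighbours, without added tails.
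2. Pilot them dorsally at equal doses in siblings, beside full-length WNT11 and the frog reagent.
3. Compare human protein levels using one shared epitope and a loading control.
4. Raise intact embryos for pitx2c staining. Select a well-accumulating construct that increases absent expression, counting bilateral expression separately as a sign of overactivation.
5. Set embryo numbers from each reagent's own pilot rate, and estimate clutch numbers from a small expression pilot with the selected pair.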